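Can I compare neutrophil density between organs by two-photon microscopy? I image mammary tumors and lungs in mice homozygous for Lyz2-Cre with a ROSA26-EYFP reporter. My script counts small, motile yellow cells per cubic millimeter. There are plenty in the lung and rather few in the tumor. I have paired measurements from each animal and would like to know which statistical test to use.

A cell appears in your movies only if it has recombined the reporter and contains enough EYFP to detect. Your count therefore reflects abundance multiplied by labeling, and labeling can differ sharply between sites.

Although most neutrophils in healthy blood are marked, as few as a fifth may be marked in a tumor, homozygous Cre notwithstanding. Tumor monocytes and macrophages may be around half positive. Lung neutrophils tend to fare better, which alone could produce your contrast. These estimates rest on one model, and other groups' findings are mixed, so check before running statistics.

Collect tumor, lung and blood at your imaging endpoint. Identify neutrophils by Ly6G staining, then determine their EYFP-positive fraction, using Cre-negative tumor-bearing mice for background. Alveolar macrophages should be almost all positive and serve as your internal control.

Divide each site's density of confirmed EYFP-positive neutrophils by its own labeled fraction for a rough total. Better still, count Ly6G-stained cells in sections and run your paired test on those densities. The visible minority may also move differently from the rest.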